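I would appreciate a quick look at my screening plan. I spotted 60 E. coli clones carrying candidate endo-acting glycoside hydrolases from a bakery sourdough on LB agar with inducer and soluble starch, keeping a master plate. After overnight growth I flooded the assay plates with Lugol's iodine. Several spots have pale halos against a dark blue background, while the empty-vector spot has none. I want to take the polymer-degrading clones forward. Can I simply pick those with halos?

Yes, pick them. Scoring only clear zones is risky on unstained agar containing high-molecular-weight levan, where the signal is scattered light and partial digestion can add cloudiness. Your plates contain starch stained with iodine. The blue colour requires long stretches of glucan and fades as they are cut, so a pale halo has its ordinary meaning.

1. Photograph the plates promptly, since the iodine colour fades on standing.
2. Mark the clones with a pale zone extending beyond the growth, using the empty vector as your negative reference.
3. Recover those clones from the master plate, because iodine can kill the flooded cells.
4. Streak for single colonies and repeat the starch test, adding a known amylase as a positive control.
5. Assay lysates of the repeat positives on soluble starch, and compare their initial reducing-sugar release per milligram of protein against the empty-vector lysate.

Halo diameter also reflects growth, enzyme release and diffusion, so let the liquid assay decide which clones deserve purification.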